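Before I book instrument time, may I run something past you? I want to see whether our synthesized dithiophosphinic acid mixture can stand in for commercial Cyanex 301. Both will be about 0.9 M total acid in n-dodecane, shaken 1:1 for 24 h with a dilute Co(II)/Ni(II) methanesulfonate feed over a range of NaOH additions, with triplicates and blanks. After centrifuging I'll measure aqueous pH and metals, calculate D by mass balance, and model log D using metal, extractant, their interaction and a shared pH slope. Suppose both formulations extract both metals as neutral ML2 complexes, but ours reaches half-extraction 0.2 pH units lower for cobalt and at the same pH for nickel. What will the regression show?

I'll start with the metal in the feed. Each ion takes up two extractant anions and releases two protons, so at constant free extractant, log D = 2(pH − pH50). A shared slope could conceal different stoichiometries, but you have stipulated ML2 throughout. With dilute metal and 0.9 M acid, loading barely changes the free extractant concentration. To fake the cobalt shift, that concentration would have to differ about 1.6-fold between formulations, far more than dilute metal could cause. I'm comfortable with one slope.

Next I ask where the metal goes during shaking. Mass balance counts anything missing from the water as extracted, but hydroxide precipitation is implausible in the acidic range where these reagents reach half-extraction. Cobalt can oxidize to a tightly held Co(III) complex during long contact with air. That matters for stripping, but a substantial amount would contradict your ML2 premise, so it doesn't change this prediction.

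Finally I follow the remaining metal into the instrument. These are strong extractants, and added NaOH can quickly push the aqueous concentration below quantification. Such points would flatten the fitted slope. I would make the feed acidic enough to bracket half-extraction, correct for dilution by the base, and fit the measurable region, roughly 10–90% extraction, against equilibrium pH.

I expect a shared slope near +2 and a metal-by-extractant interaction of about 0.4 log units. With nickel and Cyanex 301 as reference levels, the extractant coefficient will be near zero, the interaction will be about +0.4, and the metal coefficient will be twice the nickel-minus-cobalt difference in pH50 for Cyanex 301. At a given pH, your mixture will give the same nickel D and roughly 2.5 times the cobalt D, raising the Co/Ni separation factor by that amount. It would be a close substitute with a modest shift towards cobalt, and I would book the time.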